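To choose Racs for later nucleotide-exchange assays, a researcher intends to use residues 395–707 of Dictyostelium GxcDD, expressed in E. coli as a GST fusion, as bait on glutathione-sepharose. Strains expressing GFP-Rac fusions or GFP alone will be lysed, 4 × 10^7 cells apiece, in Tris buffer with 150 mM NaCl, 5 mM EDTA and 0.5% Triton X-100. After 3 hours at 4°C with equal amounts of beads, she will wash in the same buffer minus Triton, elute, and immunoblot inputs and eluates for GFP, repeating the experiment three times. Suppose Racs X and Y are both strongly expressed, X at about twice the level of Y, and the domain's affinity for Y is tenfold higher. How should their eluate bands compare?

I first want to know whether binding is in a range where affinity matters. Roughly, 4 × 10^7 cells give a few milligrams of protein, so a strongly expressed GFP-Rac might reach 0.1–0.5 µM in a millilitre. A typical 30 µg of this roughly 60 kDa bait gives about 0.5 µM. Each Rac is in its own lysate, so X and Y do not compete. EDTA removes magnesium and speeds nucleotide release, favouring the nucleotide-free form that exchange domains bind, and three hours should be ample for this.

Could binding be so tight that both are captured almost completely? With dissociation constants of 10 and 100 nM and excess bait, I would recover about 98% of Y and 83% of X, and X would give the stronger band. However, the lysate still contains very roughly 10 µM guanine nucleotide, which competes with the bait even without magnesium, so weaker effective affinities seem likelier. At 1 and 10 µM, about 30% of Y and 5% of X would bind, leaving Y roughly threefold ahead after allowing for expression. Weaker binding brings that towards fivefold. Washing should widen the gap, because the weaker complex usually dissociates faster.

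I also wonder about nonspecific sticking, which would follow abundance and favour X. It would have to rival Y's specific recovery to hide the difference. If a few percent of Y survives washing and background is a few tenths of a percent, it only narrows the ratio. Binding in salt and Triton should keep it low, and GFP alone will reveal sticking through the tag, though not through the Rac itself.

I expect Y to give the clearly stronger eluate band, roughly three- to fivefold and possibly more after washing, despite X's twofold stronger input. Comparing each eluate with its input should correctly rank Y first for the exchange assays.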